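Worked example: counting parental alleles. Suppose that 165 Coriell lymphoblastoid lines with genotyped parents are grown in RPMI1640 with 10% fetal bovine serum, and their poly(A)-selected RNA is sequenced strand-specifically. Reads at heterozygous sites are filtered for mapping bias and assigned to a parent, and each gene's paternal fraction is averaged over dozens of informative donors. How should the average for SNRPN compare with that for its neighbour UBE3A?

SNRPN should have a paternal fraction close to 1, while UBE3A should average near 0.5, with both parental copies expressed.

The two genes lie in the same imprinted region of chromosome 15, but they are controlled differently. The SNRPN promoter overlaps the region's imprinting centre, which is methylated on the maternal chromosome. This mark is established in the oocyte and maintained throughout the body's tissues, so essentially all SNRPN transcripts in a B-cell-derived line come from the paternal copy.

UBE3A is known for maternal expression because losing the maternal copy causes Angelman syndrome, but that imprinting is specific to neurons. There, a long paternal transcript starting at SNRPN extends through UBE3A in the antisense direction and silences the paternal copy. In non-neuronal cells, this transcript largely ends before reaching UBE3A, whose own promoter is unmethylated on both chromosomes. Lymphoblastoid cells therefore transcribe both copies. Strand-specific sequencing also keeps any stray paternal antisense reads from being counted as UBE3A messenger RNA.

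Could prolonged culture distort the comparison? An individual line may be dominated by a few clones or have altered methylation, but the SNRPN imprint is generally stable in these cells. Random allelic skew, like the effect of a nearby regulatory variant, favours the paternal copy in some donors and the maternal copy in others. Across dozens of donors, these effects largely cancel and are far too small to close the gap between the genes.

For every 100 reads assigned to a parent, then, expect roughly 98 to 100 paternal reads at SNRPN, allowing for occasional sequencing or assignment errors, and roughly 50 at UBE3A.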